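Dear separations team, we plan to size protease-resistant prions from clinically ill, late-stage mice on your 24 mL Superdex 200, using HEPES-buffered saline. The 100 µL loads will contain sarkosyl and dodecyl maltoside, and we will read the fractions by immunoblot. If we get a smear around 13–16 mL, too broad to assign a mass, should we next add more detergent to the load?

You would be strengthening a solubilizer that passes through the column as a single band. Such a band can sweep up material stranded on the packing, so a tighter peak may only mean more efficient sweeping. Extra micelles could gather your prions near 70 kDa and make a severe underestimate look precise.

Large prions can elute beside BSA, probably in just this way, with micelles dominating any light scattering too. Late-stage particles are mostly hundreds of kilodaltons or more, although early-stage ones can be small. Findings aren't uniform across labs, so test yours.

Put the detergents in the running buffer instead, and look for a shift to about 9–13 mL. Then run the load and peak on density-matched sucrose velocity gradients with monomer and standards. Quote the sedimentation bound if the two methods disagree.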